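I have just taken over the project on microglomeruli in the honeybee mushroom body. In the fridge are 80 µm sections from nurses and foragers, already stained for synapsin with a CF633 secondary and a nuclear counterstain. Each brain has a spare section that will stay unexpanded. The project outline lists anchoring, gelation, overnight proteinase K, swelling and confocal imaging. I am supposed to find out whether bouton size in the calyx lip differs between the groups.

I need bright bouton edges at the end of all this. Some fluorescence will be lost in gelation and digestion, and the rest will spread through roughly 36 times the volume if the gels expand 3.3-fold. Following the outline could leave me outlining noise.

My instinct says that antibodies are useless after a protease, but that is wrong. Some epitopes may survive and become more exposed, and fragments of the first primary may still capture secondary. I will therefore stain again before swelling, and reserve at least four more days.

First I will anchor overnight in 0.1 mg/ml Acryloyl-X, polymerize at 37 °C for 2–2.5 hours, and digest overnight with 8 U/ml proteinase K at room temperature. PBS washes come next, so that leftover enzyme does not attack my fresh antibodies.

Then I will repeat anti-synapsin at 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum. After washing, I will repeat the CF633 secondary at 1:250 in PBS with 1% goat serum. Each incubation gets two days at 4 °C. A final wash and six water changes of 15 minutes each finish the gels.

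For scale, I will measure ten nuclei of one cell type per section. E is the expanded mean diameter over the unexpanded mean, and each specimen's bouton diameters get divided by its own E. I will also inspect staining through the depth and check distortion by registering one nucleus before and after expansion, first by similarity transform and then by B-spline.

Since support for the improvement is only qualitative, I will start with one brain and compare single staining, full restaining, secondary-only restaining and a control without any primary. At matched settings and depths, I will subtract background and multiply mean intensity by E³. If one round suffices, or the second adds only background, I can drop it.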